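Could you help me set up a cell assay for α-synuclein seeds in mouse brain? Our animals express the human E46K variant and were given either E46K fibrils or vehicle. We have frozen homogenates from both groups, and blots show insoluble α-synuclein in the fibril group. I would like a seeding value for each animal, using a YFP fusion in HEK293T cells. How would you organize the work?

First, build your line with full-length α-synuclein–YFP that has A53T as well as E46K. With the matching mutation alone, you could score every animal negative despite your blots. The working idea is that E46K accommodates the seed's shape, while A53T helps aggregates grow before daily cell division thins them out. That idea is unproven and the supporting data are sparse, so make an E46K-only line for comparison.

Next, try both lines on a few blot-positive and vehicle brains. Do not choose using pure fibrils, whose reporter preferences can change in the mouse. Wait about four days, then calculate summed aggregate fluorescence per cell. Take forward the line with the cleanest separation from its own vehicle baseline.

Then run the cohort. If an animal reads negative, consult its blot and stain for phosphorylated α-synuclein, because aggregates in the tissue would cast doubt on the reporter.

Finally, rule out leftover injected material. Multiply the dose by the share of brain added per well and divide by well volume. You want a concentration far beneath the lowest one detectable in a fibril titration.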